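Deleting the first gene of an antibiotic pathway is meant to reveal whether a soil bacterium needs that antibiotic to protect roots. Protection can persist, however, probably because the surroundings provide an intermediate that the remaining enzymes finish. The antibiotic then looks irrelevant.

Deleting a yeast gene for mitochondrial division should similarly reveal whether division keeps protein clumps out of buds. But continued fusion builds mitochondrial nets that hold the clumps back anyway. In each case, the outcome outlives the mechanism being tested because another sustains it.

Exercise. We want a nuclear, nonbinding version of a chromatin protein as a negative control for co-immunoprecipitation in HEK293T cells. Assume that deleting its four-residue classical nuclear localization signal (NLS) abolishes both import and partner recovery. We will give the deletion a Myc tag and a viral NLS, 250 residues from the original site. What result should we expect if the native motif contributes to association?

Solution. The design takes away one component while providing a close relative, so the outcome may again survive. Partner recovery is our equivalent of healthy roots or clump-free buds. The viral signal is a possible outside supply, and, like the nets, it arises from our own manipulation. The construct may therefore associate even if the motif matters, possibly because either basic stretch can support binding. That mechanism is unproven, and how often rescue misleads is unknown. We would lose our control and might abandon the right site for making one.

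Association restored by an added NLS, near or far, does not mean that the original serves only for import. The microbial cases call for a further deletion, but we need a smaller change. Keep the native motif's first, second and fourth residues, which importin requires, and replace the third with alanine or a milder alternative. Make both versions without the viral signal. Accept one as the control only if imaging shows it in the nucleus and it loses association in a comparison with wild type and the deletion.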